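A T cell receptor screen is meant to find receptors that let immune cells kill a tumour. It often measures whether the cells multiply on meeting that tumour. Some capable killers barely multiply, possibly because the tumour gives too little additional stimulation, and their receptors are discarded. A direct killing test reveals them.

In general, a negative result is ambiguous when the signal needs a step that the activity itself does not.

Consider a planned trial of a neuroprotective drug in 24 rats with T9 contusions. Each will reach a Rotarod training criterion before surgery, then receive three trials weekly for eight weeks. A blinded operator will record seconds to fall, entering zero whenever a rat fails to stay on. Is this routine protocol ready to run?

The plan infers a capacity from a performance, so anything else the performance needs can produce false negatives. Hindlimb recovery is the counterpart of killing, and consenting to run is the counterpart of multiplying. Training does not secure that consent: on thin evidence, a third to a half of injured rats may make no effort to grip. Their zeros would inflate variance and dilute any benefit, so a useful drug could be abandoned.

The protocol first needs to distinguish refusal from inability. The forelimbs are spared, so forepaw grasping with effort is a reasonable, though unvalidated, definition of an attempt. Have the operator record it before latency, and film each trial. An unsuccessful attempt earns 0 s. A non-attempt earns a rest, a pain check and up to two retries, then a refusal code and a blank. Specify now that session means will use attempted trials, with a second analysis counting refusals as zero.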